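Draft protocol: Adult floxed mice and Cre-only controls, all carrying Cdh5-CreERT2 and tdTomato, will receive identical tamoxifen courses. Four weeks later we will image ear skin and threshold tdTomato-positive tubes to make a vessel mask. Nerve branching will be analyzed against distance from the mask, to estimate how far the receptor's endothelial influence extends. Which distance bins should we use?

Comments: Tamoxifen and Cre toxicity are the usual objections, but your controls share both exposures.

However, one marker decides both what is altered and what is measured. Any other population bearing it gets absorbed into the intended one, much as sorting brain astrocytes on all ACSA-2 staining credits them with neuronal RNA. Here, nerve sheaths could enter the mask as vessels at almost zero distance, suggesting contact signaling.

In young dorsal skin, this perineurium expresses Cdh5 and recombines, and receptor loss in it can alter branching. Adult ear needs checking before you choose bins.

1. Stain for CD31 and neurofilament, and inspect single planes for tdTomato-positive, CD31-negative tubes enclosing axons.
2. Require CD31 in the mask.
3. Test any labeled sheaths for receptor expression and loss.
4. If they lose it, repeat with a perineurium-sparing driver before calling the effect endothelial.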